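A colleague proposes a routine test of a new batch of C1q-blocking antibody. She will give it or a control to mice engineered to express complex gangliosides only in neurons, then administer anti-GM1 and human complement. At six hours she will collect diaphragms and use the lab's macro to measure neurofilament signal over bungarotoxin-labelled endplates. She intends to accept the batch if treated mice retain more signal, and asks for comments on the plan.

This plan could reject a good batch. In these mice, injured neurofilament frequently breaks up without losing its stain, and signal measurement can miss real protection. Residual signal in the fragments is the likely reason, although that is unconfirmed.

She should fix shape criteria beforehand, select endplates by bungarotoxin alone, and score them blind. Distinct, continuous branches are normal, while fragmented staining of any brightness, or no staining, is abnormal. This scoring detects protection in her model. She should judge the batch on the percentage of normal terminals per mouse.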